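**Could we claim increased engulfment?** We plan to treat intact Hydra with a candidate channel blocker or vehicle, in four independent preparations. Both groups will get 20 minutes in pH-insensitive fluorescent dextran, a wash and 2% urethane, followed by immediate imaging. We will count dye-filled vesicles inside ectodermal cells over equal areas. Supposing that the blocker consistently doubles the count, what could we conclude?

**Best answer.** Many would worry about urethane toxicity, but you image at once and expose both groups alike.

More relevant is that you infer a completed process from a count of structures. That overstates success when the structures still have a step to pass, and can fail at it. Malaria cysts in a mosquito's gut exaggerate infectiousness in hot conditions, because many infections never reach the salivary glands. In intact Hydra, 50 µM gadolinium similarly raises actin cups without detectably raising filled macropinosomes.

Your count, however, leaves no such step outstanding. A vesicle that holds dextran inside a cell after washing has already closed. Compare the groups as usual, with animals nested within preparations, and report that the blocker doubles the yield of filled vesicles at this dose and pulse length.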